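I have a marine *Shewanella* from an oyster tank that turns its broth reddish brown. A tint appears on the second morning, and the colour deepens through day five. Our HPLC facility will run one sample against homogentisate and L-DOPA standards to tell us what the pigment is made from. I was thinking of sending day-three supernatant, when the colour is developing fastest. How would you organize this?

Collect your one sample on the second morning, as soon as you see the tint. Free homogentisate can nearly vanish within half a day while its oxidation products keep darkening the broth, so day three could give a false negative. Spin out the cells, add 100 µL of glacial acetic acid per mL, spin again and freeze at −20°C. This timing comes from limited evidence in *Aeromonas*, so also freeze samples at intervals of 12 h or less around the onset, and have those run before you accept a negative result.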